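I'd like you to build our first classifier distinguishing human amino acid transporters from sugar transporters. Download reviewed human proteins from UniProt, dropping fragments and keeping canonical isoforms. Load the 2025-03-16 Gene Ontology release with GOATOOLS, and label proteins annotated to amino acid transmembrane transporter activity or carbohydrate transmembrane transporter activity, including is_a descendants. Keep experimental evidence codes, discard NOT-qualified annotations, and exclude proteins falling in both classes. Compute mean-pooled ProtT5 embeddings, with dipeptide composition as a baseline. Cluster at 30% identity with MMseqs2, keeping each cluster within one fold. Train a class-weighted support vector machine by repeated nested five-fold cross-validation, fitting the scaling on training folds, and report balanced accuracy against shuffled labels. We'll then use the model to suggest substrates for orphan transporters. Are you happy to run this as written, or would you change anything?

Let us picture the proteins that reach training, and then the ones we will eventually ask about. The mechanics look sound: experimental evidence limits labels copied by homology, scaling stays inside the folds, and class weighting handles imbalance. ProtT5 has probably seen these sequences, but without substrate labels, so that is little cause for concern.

But what checks the links between ontology terms? Evidence codes vouch only for a protein's annotation, and shuffled labels test only whether a class is learnable. A misplaced family would pass both, and could even be easy to classify. Excluding proteins in both classes would not touch it.

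Logic makes this only a possibility. Experimental evidence, though limited, indicates that in this release glutamate-gated ion channels (GO:0004970) sit beneath amino acid transporter activity, although glutamate merely opens them. Up to 18 human receptors could therefore become false positives, distorting our orphan suggestions behind a respectable score.

I would remove that term and its descendants before matching direct annotations. Then I would tabulate both classes by family, checking that ionotropic glutamate receptors have disappeared and real carriers remain, and train as planned.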